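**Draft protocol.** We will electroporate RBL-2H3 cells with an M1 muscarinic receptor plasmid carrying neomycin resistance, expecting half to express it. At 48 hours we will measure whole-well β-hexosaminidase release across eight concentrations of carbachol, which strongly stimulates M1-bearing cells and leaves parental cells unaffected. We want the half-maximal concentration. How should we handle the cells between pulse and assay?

**Comments.** Only part of the sampled population receives the treatment, which ordinarily makes an effect look small. Untransfected cells here add enzyme to the lysate and will roughly halve percentage release. If amplitude mattered, 0.6 mg/ml G418 from 24 to 48 hours could enrich expressers to nearly 90%.

However, you want the curve's midpoint. Cells that ignore carbachol scale every evoked response by the same factor, leaving that midpoint where it was. Ordinary handling will do.

1. Pool the electroporated cells and distribute them evenly among wells.
2. Culture for 48 hours in complete medium without selection.
3. Stimulate, calculate fractional release and subtract spontaneous release.
4. Fit the curve with a free plateau and report its half-maximal concentration.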